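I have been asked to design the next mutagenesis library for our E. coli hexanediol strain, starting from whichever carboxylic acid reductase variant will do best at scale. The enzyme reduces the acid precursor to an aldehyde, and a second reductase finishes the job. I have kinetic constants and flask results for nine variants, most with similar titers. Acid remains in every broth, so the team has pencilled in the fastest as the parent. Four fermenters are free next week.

The library depends on the parent, and I can't pick that yet. At fermenter flux, surplus aldehyde could injure cells and revert to acid, so leftover acid might mean too much activity. A far slower variant could win while looking unremarkable in flasks.

I'll calculate v = kcat × S/(Km + S) over plausible substrate levels, then ferment wild type, the top flask producer, the slowest variant retaining normal growth and titer, and one filling the widest activity gap. Slower isn't reliably better, so the library waits until a winner holds up in repeats and fed-batch.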